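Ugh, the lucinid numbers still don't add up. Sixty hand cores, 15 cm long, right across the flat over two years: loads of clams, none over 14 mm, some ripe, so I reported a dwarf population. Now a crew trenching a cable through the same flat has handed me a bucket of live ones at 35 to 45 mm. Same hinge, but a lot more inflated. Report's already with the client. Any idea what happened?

Your cores probably stopped above the big adults, and all sixty shared that bias. Lucinids can live 20 to 50 cm down, ripen while small and grow more inflated with age.

1. Tell the client now that the dwarf conclusion, density and biomass are provisional.
2. Ask the crew where and how deep they dug, and preserve some clams in 95% ethanol.
3. Take about ten cores to 50 or 60 cm, beside the trench and at old stations, sieving in 10 cm layers. Dig pits if catches are sparse, since cores can miss rare or patchy adults. Finding the missing 15 to 35 mm clams would support one population.
4. If that gap persists, suspect two species. Compare the big shells' early growth outlines and any surviving prodissoconchs with your small ones, and barcode five of each.

Then reissue the report, stating the depth sampled and giving ripe size and maximum observed size separately.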